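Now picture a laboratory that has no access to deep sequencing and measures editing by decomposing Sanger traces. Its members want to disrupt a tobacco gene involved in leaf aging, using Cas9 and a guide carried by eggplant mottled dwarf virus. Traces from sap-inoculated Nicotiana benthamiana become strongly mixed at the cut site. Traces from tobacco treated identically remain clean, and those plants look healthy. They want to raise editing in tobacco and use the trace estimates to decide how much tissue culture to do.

Healthy tobacco with clean traces points to failed entry, whichever instrument reads the edits. So graft, with tobacco as the rootstock, and inoculate an N. benthamiana scion after a week of healing. You might expect a tobacco shoot on top to draw in more virus, yet the rootstock gives around threefold more editing. The explanation is unproven and the evidence slim, so check traces from symptomatic rootstock leaves. Then divide your target number of edited plants by half the leaf editing fraction, and add extras, because regeneration appears to favor cells that escaped infection.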